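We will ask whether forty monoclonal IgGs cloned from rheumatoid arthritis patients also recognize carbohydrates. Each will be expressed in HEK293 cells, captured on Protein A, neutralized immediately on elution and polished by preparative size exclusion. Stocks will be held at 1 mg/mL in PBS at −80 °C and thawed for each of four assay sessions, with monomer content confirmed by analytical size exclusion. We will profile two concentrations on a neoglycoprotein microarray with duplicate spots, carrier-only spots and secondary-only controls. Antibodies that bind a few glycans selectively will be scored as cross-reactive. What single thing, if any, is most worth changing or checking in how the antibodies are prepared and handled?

The aim is to attribute a glycan signal to native, monomeric IgG, so the relevant question is what else in a preparation could produce one. Acid elution can damage antibodies, but immediate neutralization limits exposure and preparative size exclusion removes the resulting aggregates. Host-cell lectins should be largely removed by the two purification steps, and any remainder would tend to give a pattern shared across the forty preparations. Binding to the carrier and binding by the secondary reagent each have their own control.

Storage, however, comes after the polishing step. Sodium phosphate buffer can acidify by several pH units during freezing as the dibasic salt crystallizes, while unprotected protein is concentrated against ice surfaces. Repeated thawing therefore means that material in the fourth session has a different history from that in the first, and clones will differ in how well they tolerate it. An apparent difference in specificity could then be a difference in stability.

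Analytical size exclusion would reveal gross damage, but it can miss a fraction of a percent of aggregate, and large particles may never leave the column. That small fraction matters because glycan interactions are usually weak and neoglycoprotein spots are densely multivalent. An aggregate can remain bound through washes that remove monomer, and it recruits many secondary antibodies. Nor does selectivity exclude this, since avidity can amplify a negligible preference into a convincing signal on a few glycans. Duplicate spots and two concentrations would reproduce the artifact, while carrier-only and secondary-only controls could stay blank.

The change most worth making is to eliminate repeated freezing in PBS, which poses a credible risk of false cross-reactivity, although its size for these clones is unknown. The polished antibodies should be kept sterile at 4 °C, with the four sessions scheduled within a few weeks, and any hit should be confirmed with a freshly isolated monomer fraction before it is scored.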